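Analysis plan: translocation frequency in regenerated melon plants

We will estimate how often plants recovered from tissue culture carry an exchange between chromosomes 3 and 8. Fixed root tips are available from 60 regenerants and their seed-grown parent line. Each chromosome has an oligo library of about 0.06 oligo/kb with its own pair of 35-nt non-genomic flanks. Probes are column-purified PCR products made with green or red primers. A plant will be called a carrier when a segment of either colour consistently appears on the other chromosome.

Labelling must be settled before scoring, because a small, dim translocated segment would be recorded as absent and lower the estimated frequency.

Each library will receive four secondary oligos, comprising both flank sequences and both reverse complements, for eight in total. These will be 33-mers lacking the 2 nt beside the genomic segment, with the library's dye at both ends. Both PCR strands bind the chromosome, so the conventional two secondaries would leave half the flanks empty, limiting the average to three dyes per strand instead of five. Complementary secondaries can pair in solution, but this does not cancel the benefit.

About 1 µL of each probe and of each 10 µM secondary premix will be denatured together in 20 µL of hybridization mix, then incubated on denatured slides overnight at 37°C.

Support for this labelling is narrow, so we will first image parental slides with zero, two and four secondaries at one exposure. Scoring will begin once the sparsest arms are reliably visible. Frequency will be carriers divided by scorable plants, with exchanges confined to oligo-free repeats declared undetectable.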